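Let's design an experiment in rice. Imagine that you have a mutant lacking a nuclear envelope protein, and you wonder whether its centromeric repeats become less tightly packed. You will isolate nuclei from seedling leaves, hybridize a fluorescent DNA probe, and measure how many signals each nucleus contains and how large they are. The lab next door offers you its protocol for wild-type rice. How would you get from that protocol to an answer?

It is tempting to see bright wild-type spots and declare the protocol ready. But that control only tells you that it works in wild type.

The warning comes from the liverwort Marchantia. When the lamin-like protein NMCP is missing, a male sex chromosome repeat gives no FISH signal after routine formaldehyde fixation, although wild type is fine. Drop to 0.1% and the mutant locus appears, looking decondensed and internal. Perhaps crosslinking impedes hybridization particularly in the mutant. Perhaps it dims both genotypes and the more diffuse signal is lost first. That remains open. And since we are talking about one repeat in one mutant, in rice this is something to check for.

First, take one harvest of each genotype and divide it in two. Fix half at the borrowed protocol's concentration and half in 0.1% formaldehyde. That means 125 microlitres of 16% stock in a final 20 millilitres. Keep time and temperature the same, and isolate the nuclei afterwards.

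Second, hybridize and image the four preparations together. Include a slide without probe, because you will need to tell a faint cloud from background.

Third, look at the DAPI outlines and make sure that wild type retains its usual pattern. This catches gross damage, though it cannot prove that mutant chromatin is in its native state.

Fourth, count the fraction of intact nuclei with signal, and compare how far those signals extend. A difference between treatments tells you that fixation matters, without telling you why.

What if the mutant is blank both ways? Before anyone says deletion, probe chromosome spreads fixed in 3:1 ethanol and acetic acid, with wild type alongside. A signal there shows that the DNA is present.

Finally, choose one condition. If detection is high in both genotypes and light fixation reveals nothing new, keep the borrowed protocol. If 0.1% brings out missing or wider signals and the nuclei hold together, use 0.1% for mutant and wild type alike.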